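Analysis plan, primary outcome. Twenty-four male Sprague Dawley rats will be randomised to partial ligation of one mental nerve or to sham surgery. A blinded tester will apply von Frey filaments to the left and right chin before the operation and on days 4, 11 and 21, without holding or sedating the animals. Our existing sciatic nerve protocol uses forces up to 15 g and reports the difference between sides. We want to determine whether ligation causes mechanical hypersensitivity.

Use filaments reaching 40 g, and judge each side against its own baseline and shams. To expose the chin, train rats for about 12 days to rear and eat continuously from the tester's fingers. Thresholds obtained this way average about 16–32 g, so the sciatic protocol's ceiling would truncate many.

Declare hypersensitivity only if the ligated side falls further from baseline than in shams. A side difference is insufficient, because the uninjured threshold can climb after nerve surgery. This caution rests on limited constriction evidence, so check the unoperated side's time course directly.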